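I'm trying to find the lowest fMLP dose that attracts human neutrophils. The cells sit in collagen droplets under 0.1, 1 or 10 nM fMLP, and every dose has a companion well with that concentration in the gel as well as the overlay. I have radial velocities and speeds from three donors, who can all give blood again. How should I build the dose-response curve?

Calculate each dose's outward velocity relative to fMLP-free droplets run alongside it, whose velocity should be near zero. Then confirm that cells head inward when only the gel receives fMLP.

Your companion wells may retain an outward gradient, possibly through adsorption to collagen. Subtracting their drift could cancel a faint response and make your threshold dose look too high. Use their speed increase over untreated cells to measure chemokinesis instead. The drift is thinly documented and its cause is unconfirmed, so plot it separately at every dose.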